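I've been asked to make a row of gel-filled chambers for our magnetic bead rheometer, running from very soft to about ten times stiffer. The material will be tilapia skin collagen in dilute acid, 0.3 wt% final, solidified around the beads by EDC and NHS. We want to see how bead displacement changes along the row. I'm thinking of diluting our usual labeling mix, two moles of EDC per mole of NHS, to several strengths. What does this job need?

On reflection, that mix is a poor starting point. Every dilution keeps NHS:EDC at 0.5, where stiffness covers less ground and follows dose less regularly than at 0.1. I can't explain that chemically, but I'd choose the lower ratio whatever the mechanism. At 0.1, 22 to 100 mM EDC should give me around 150 to 1,500 Pa, provided our batch behaves typically. Before filling any chambers, I'll check triplicates on the plate rheometer at 22, 50 and 100 mM EDC, with 2.2, 5 and 10 mM NHS.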